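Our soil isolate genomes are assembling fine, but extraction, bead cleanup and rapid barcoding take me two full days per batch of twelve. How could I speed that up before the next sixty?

I would move to batches of 24 and extract all sixty before making any libraries. Rapid barcoding itself should take only an hour or two, so the savings are mostly in extraction and individual cleanups. Grow the cultures in parallel, freeze the pellets as they become ready, and aim for about two days of extraction and one of quantification and library preparation.

First, test whether you can drop the bead cleanup on each extract, if you do one. Column or magnetic bead kits usually give DNA that can be barcoded directly. Take four isolates, including a slimy or pigmented one, and run them with and without cleanup under separate barcodes. If yields and read lengths are similar, reserve it for brown or viscous extracts and those with A260/230 below about 1.8. Keep the single cleanup after pooling.

For extraction, use a magnetic bead kit in a deep-well plate with a multichannel pipette, allowing 30 to 60 minutes of lysozyme treatment at 37°C before proteinase K. Spin columns in sets of 24 are fine if you lack a plate magnet, and a borrowed KingFisher or Maxwell saves the most hands-on time. Brief bead beating is quicker for tough isolates such as actinomycetes, but it shortens reads, so keep your current lysis where closed genomes matter. Use modest pellets, since overloading causes both clogging and dirty DNA.

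Quantify with a fluorescent plate assay, normalise to 20 ng/µl, and transfer 10 µl of each into the barcoding reactions. With the 96-barcode kit you can prepare everything in one sitting, but I would sequence three pools of twenty. At 6 Mb and 50× coverage, each pool needs about 6 Gb, plus a margin for uneven barcodes. Use different barcodes across pools if you wash and reuse flow cells, so that carryover is identifiable.

If your time is tighter than your budget, price a service that accepts cell pellets, since that removes the extraction as well.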